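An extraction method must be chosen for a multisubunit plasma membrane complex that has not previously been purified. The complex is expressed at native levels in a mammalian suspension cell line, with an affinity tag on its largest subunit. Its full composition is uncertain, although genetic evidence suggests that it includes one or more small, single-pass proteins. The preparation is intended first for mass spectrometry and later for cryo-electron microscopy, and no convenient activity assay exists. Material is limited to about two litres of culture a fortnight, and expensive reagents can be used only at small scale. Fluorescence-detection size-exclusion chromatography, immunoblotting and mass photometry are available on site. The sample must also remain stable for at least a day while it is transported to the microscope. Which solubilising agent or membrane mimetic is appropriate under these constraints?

Glyco-diosgenin (GDN) is the best first choice. It tends to retain small single-pass subunits, is more consistent than digitonin and works well for cryo-EM. Its cost is manageable if membranes are isolated first and volumes kept small.

1. Extract small aliquots of membranes at about 5 mg/ml protein for an hour at 4 °C, comparing 1% GDN, 1% digitonin and 1% LMNG with 0.1% CHS. Include Triton as a stripping control, and clear at 100,000 g.
2. Assess each by fluorescence size exclusion, using a fluorescent tag binder if necessary. Favour the largest discrete species outside the void, and repeat after 48 hours cold.
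3. Compare small pulldowns with untagged controls by mass spectrometry, since losing a small subunit may barely move the peak. Add a chymotrypsin digest, because such proteins yield few tryptic peptides. If an expected subunit is missing, titrate the detergent down before excluding it, as excess can strip one while the rest stay assembled. The threshold varies between complexes and laboratories, so check subunit recovery and yield across a twofold dilution series.
4. Purify on a small resin bed in 0.01 to 0.02% GDN. Check homogeneity by mass photometry, diluting immediately beforehand to reduce micelle background.

LMNG/CHS is the economical alternative if it retains the same subunits, with exchange into GDN on the resin. If every detergent loses components even at lower concentrations, try SMA or DIBMA, accepting lower yields and sensitivity to divalent cations. Nanodisc reconstitution is worthwhile only if stability fails, as it costs material and cannot restore lost subunits.

Ship on wet ice and concentrate on arrival, or send frozen grids in a dry shipper.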